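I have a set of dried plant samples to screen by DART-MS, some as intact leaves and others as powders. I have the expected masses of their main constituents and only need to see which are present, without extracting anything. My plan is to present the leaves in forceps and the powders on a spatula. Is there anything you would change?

DART spectra arise as hot gas sweeps compounds off a sample towards the inlet. That gas also carries powder and can scorch and fragment intact leaves, leaving debris that contaminates later spectra.

Fold filter paper in half twice and load the cone's tip with 10 mg of leaf or 20 mg of powder. Clamp it closed with the tip centred in the stream. Analytes escape while solids remain. Expose for 30 s, starting at 350 °C for leaves or 200 °C for powders, and use empty cones as blanks. Expect weaker minor ions, so check your faintest target in triplicate.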